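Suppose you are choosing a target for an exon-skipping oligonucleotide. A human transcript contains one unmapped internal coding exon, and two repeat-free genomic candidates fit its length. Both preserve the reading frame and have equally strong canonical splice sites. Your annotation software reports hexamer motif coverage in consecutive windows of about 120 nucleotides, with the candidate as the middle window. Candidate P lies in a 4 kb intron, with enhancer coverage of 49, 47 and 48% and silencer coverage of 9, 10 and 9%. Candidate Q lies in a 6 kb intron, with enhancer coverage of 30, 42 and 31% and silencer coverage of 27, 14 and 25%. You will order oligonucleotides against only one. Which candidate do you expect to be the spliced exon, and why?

Both candidates fit the length, keep the frame and have equally strong splice sites, so those features cannot separate them. Neither is a repeat, and introns of 4 and 6 kb are both ordinary. In introns that long, the spliceosome generally recognises an exon as a short unit standing out from its surroundings.

Looking only at the middle windows, P seems better. It has 47% enhancer coverage against 42% for Q, and 10% silencer coverage against 14%. But hexamer coverage also reflects base composition. A stretch of DNA with the right composition can score well throughout, whether or not any of it is spliced.

So compare each candidate with its neighbours. P is essentially identical to the sequence on either side, which would be intron even if P were real. Its good score therefore describes the region and gives little evidence of an exon. Q rises about 11 points above its flanks in enhancers and falls about 12 points below them in silencers, with the change appearing on both sides.

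Those motifs also act differently depending on position. Proteins that promote inclusion from inside an exon can hinder it when bound in the adjacent intron. Motifs that silence from within an exon can, in the flanks, suppress competing splice sites and help define the boundaries. Q has the favourable arrangement, while P offers no such boundary.

Could Q's pattern mislead us? The windows are short and overlapping hexamers are correlated, so chance contributes, and the enhancer and silencer scores are not fully independent evidence. The pyrimidine tract could inflate the upstream silencer score, but it would not explain the downstream one, and P has an equally strong acceptor. Q's slightly lower absolute enhancer coverage is too small a difference to outweigh the contrast.

I expect Q to be the spliced exon and would order against it. I am fairly confident, although this remains a prediction from sequence. One RT-PCR across the neighbouring exons, with the product sequenced, would confirm it before purchase.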